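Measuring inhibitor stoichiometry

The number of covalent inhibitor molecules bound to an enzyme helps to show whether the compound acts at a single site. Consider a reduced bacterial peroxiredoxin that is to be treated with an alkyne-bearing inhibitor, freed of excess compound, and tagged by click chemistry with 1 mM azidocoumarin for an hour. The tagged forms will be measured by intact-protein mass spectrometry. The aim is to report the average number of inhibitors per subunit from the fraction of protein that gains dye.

Counting every dye-bearing subunit as inhibited can overstate occupancy, because millimolar azidocoumarin modifies reduced bacterial peroxiredoxin within an hour without alkyne or copper. First incubate inhibitor-free protein with the azide, omitting copper but otherwise matching the tagging conditions, beside a vehicle sample. Search below and above the parent for −32.06 Da, assigned as sulfur loss, and for the reagent mass minus 28.01 Da. A true tag adds the inhibitor adduct plus the entire reagent mass. If either side product appears, count inhibitor adducts directly from spectra of untagged protein.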